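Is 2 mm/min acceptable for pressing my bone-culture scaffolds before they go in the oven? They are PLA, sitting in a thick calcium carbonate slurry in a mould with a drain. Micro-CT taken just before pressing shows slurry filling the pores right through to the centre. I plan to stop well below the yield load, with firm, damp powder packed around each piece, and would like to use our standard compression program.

What matters is that your scan shows the pores are already full. Speed becomes critical when the stroke has to carry concentrated slurry into an empty scaffold while water drains off. Slow travel then seems to thicken it before entry, which is why 100–200 mm/min is recommended for that job. Your stroke only has to remove some water and firm up the surrounding powder, so there is no filling left for drainage to hinder. Run the standard program at 2 mm/min, stop at your planned load, and keep the powder packed around the struts during heating.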